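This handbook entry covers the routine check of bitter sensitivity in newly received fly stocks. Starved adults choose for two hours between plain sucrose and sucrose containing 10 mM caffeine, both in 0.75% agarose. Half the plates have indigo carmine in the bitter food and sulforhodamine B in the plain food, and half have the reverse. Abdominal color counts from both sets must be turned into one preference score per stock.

Gut colors record meals as long as both dyes stay visible. Papaverine can fade indigo carmine and so must always be dyed red. This assay uses caffeine, for which that problem has not been reported, so keep the swap.

1. Retain plates where at least half the flies are colored, because sparse feeding represents the stock poorly.
2. Calculate (caffeine-only flies − plain-only flies)/(all colored flies), including purple flies in the denominator because they also fed. Negative scores mean avoidance.
3. Average the two dye arrangements equally, because this cancels dye preference.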